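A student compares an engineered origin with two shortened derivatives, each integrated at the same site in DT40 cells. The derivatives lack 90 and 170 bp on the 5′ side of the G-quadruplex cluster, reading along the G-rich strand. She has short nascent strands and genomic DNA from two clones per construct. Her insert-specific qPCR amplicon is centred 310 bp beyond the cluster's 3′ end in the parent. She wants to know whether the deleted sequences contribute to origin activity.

Question 1. When does a shared primer pair distort a comparison of deletion constructs?

It does so when an edit changes the distance between the last required G-quadruplex and the amplicon. The pair then samples different parts of the nascent strand peak. Limited evidence suggests that moving less than 200 bp can alter the signal about twofold, so such constructs need primers placed at equal distances.

Question 2. Does that apply to her constructs?

It does not. Both deletions are upstream of the motifs, while the amplicon is downstream. Its midpoint remains 310 bp away in all three, so her single pair is the right choice. Moving it by the deletion length would create a mismatch.

Question 3. How should she proceed?

She should run that pair on every clone and calibrate it with each line's genomic DNA. She should then express enrichment relative to a strong endogenous origin from the same preparation, accounting for copy number, and check background about 5 kb away. She can compare the values directly, and a reproducible drop would support a contribution from the deleted DNA.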